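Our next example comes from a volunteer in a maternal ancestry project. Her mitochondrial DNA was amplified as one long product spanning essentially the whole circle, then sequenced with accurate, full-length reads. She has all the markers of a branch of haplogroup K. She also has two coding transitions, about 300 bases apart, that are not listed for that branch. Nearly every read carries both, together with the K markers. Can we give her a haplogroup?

Yes, we can. Some of you will hesitate over two unexpected neighbors, so let's recall when that hesitation pays. If you build a genome out of several PCRs, tubes from different people can end up in one assembly. You see one piece at odds with the remainder, and you have to return to the source DNA for both, because even the larger share might be somebody else's.

Now count the amplicons here. There is just one, and individual reads run along its full length. We have joined no pieces together, and we can see the two changes on the same molecules as the K markers. A tube swap would have moved her whole genome at once. It could not have inserted this little stretch.

So we do the ordinary thing. We inspect the alignment and quality at both positions, confirm that the run's controls passed, and report her branch of K with two private variants. People commonly carry a few changes that the published tree does not list, and these call for no extra amplification.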